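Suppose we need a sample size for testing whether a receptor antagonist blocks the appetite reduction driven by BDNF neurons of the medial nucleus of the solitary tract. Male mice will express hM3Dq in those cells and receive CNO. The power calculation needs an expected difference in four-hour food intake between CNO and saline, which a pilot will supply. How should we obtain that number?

Write the difference at dose d as D(d) = F(d) + S(d), where F is the feeding effect without general suppression and S is any contribution from suppression. Near 1 mg/kg, expenditure and temperature fall, so S cannot be assumed zero. Sample size scales roughly as 1/D², so an inflated D would underpower a test of F.

Where suppression is absent, D estimates F. Therefore titrate CNO, measuring expenditure and temperature, with receptor-negative controls. Calculate from an effective dose sparing both, expected to be 0.03 mg/kg at 22 °C, and test the antagonist there.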